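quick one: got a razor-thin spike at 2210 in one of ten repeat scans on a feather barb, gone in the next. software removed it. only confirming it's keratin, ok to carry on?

Yes, carry on. A razor-thin spike in just one of ten scans is almost certainly a cosmic ray hitting the detector, and removing it was the right thing to do. A real band would be broader and would repeat, and 2210 cm⁻¹ is well clear of anything you need for keratin.

For the identification, check the averaged spectrum for these features:

- Amide I near 1665 to 1670, the CH bend near 1450, amide III near 1240 and phenylalanine at 1003 cm⁻¹ fit feather protein.
- The disulfide band around 510 to 525 cm⁻¹ supports keratin in particular.

If the narrow 1003 peak looks clipped, compare it with a raw scan, since aggressive spike removal can trim it. There's no need to rerun the sample.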